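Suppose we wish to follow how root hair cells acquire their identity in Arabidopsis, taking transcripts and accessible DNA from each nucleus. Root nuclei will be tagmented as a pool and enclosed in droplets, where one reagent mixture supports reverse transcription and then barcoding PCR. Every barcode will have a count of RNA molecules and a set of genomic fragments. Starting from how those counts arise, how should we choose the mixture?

Most people would first raise magnesium or lengthen reverse transcription until RNA counts level off. But the tagmented DNA shares that reaction. Write P for ATAC reads inside peaks and B for those outside. The fraction in peaks is FRiP = P/(P + B), so at depth D, the useful signal is D × FRiP. RNA counts reveal nothing about this quantity.

In mouse fibroblast nuclei on one platform, both adjustments increase RNA and decrease FRiP. We therefore need to keep the gain while suppressing B, which probably comes from reactivated Tn5 and free adapters, or possibly from mispriming. Whichever is responsible, decoy DNA and an adapter blocker restore FRiP at 4 mM MgCl₂ almost to its 2 mM value without reducing RNA.

Hence, premix for final droplet concentrations of 4 mM MgCl₂, 1 µM unamplifiable decoy and 0.5 µM 3′-blocked, adapter-complementary oligonucleotide. Reverse-transcribe at 42°C for 90 minutes.

Roots need their own check. Split one tagmented pool into duplicates of 2 mM, plain 4 mM and supplemented 4 mM. Compare RNA counts and unfiltered FRiP at equal depth over common peaks. If a loss persists despite the additives, cut magnesium or time. Otherwise, proceed with the recipe.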